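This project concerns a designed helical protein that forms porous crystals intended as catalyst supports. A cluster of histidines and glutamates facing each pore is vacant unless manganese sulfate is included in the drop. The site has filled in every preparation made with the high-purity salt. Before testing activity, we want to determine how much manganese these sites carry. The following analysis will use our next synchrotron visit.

Loading will be measured for manganese and zinc together. Although we add no zinc, traces can arrive with the protein, solutions or vessels, and it usually outcompetes manganese for such side chains. Reproducible filling and a pure salt do not exclude it. Nor does a clear response at the manganese edge, which a site holding mostly zinc can also give.

**Survey.** Excite loaded and unloaded crystals at about 12 keV and list the metals in their fluorescence spectra. Scan the absorption edges of zinc and every other candidate.

**Collection.** Keeping the dose low, measure anomalous data from a single crystal at all four energies below. Bracket any further candidate's edge too, using 7.07 and 7.17 keV for iron.

**Scaling.** Use the same phases and resolution for every anomalous difference map. Put the peaks on one scale with A = f″(S) × site peak / mean sulfur peak, choosing well-ordered sulfurs.

**Fitting.** Solve these approximate relations together for the occupancies q.

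| Energy (keV) | f″(S) | Expected A |
|---|---|---|
| 6.50 | 0.8 | 0.5q(Mn) + 1.0q(Zn) |
| 6.60 | 0.8 | 3.9q(Mn) + 1.0q(Zn) |
| 9.60 | 0.4 | 2.1q(Mn) + 0.5q(Zn) |
| 9.70 | 0.4 | 2.1q(Mn) + 3.9q(Zn) |

Manganese contributes in both of the last two rows, so only the increase between them identifies zinc.

**Control.** Crystallize with 1 mM MnCl₂ plus 10 µM ZnCl₂, which should raise zinc's relative signal. Avoid millimolar zinc, which may precipitate the protein, and compare within one crystal form because packing can affect binding.

**Reporting.** If both edges show a step, describe a mixture and quote only q(Mn) as the manganese loading. Weak sulfur peaks and unequal B-factors make that figure approximate. Claim manganese alone only when adequate data show no step for competitors, and mark the claim provisional if those data are lacking. How often zinc intrudes is not established, so this material needs its own measurement.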